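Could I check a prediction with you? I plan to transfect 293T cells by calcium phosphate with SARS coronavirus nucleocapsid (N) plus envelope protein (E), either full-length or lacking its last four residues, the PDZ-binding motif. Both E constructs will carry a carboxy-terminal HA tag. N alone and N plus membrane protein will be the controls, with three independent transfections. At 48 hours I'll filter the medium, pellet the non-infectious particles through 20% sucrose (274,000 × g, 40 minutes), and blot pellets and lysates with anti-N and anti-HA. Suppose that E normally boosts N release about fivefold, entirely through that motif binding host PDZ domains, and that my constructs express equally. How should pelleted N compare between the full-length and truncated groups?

Pelleted N should be about the same in the two groups, with both near the N-alone level, even if your hypothesis is entirely right.

The reason is where the tag sits. My first thought was that HA might disturb such a small protein and affect release by itself. Both constructs would share any general effect of that kind, but here the tag also does something specific. A PDZ domain normally grips the last few residues of its partner, including the free terminal carboxylate. E ends in DLLV, and adding HA puts that valine's carboxyl group into a peptide bond, leaving the motif inside the chain. So your full-length construct has its motif masked, and your truncated one has it deleted. If the whole fivefold boost needs PDZ binding, both lose it.

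Your controls wouldn't reveal the cause. N plus membrane protein could release particles well, and the lysates could show equal E expression, leaving you to conclude wrongly that the motif is dispensable.

I'd use untagged E and its truncation, checking expression with an antibody against a region they share. Alternatively, move HA to the amino terminus and include untagged full-length E to confirm that the tagged version still works. With the native carboxyl terminus free, your assumptions predict roughly fivefold more pelleted N with full-length E than with the truncation, after normalising to lysate N.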